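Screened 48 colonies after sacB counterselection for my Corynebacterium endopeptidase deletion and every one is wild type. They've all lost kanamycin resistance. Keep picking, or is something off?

Stop picking at random. Loss of kanamycin resistance shows that the counterselection works, and 0 of 48 suggests the deletion makes up less than about 6% of your recombinants. My best bet is that the mutant grows poorly.

1. The mutant may be slow or sensitive to the plates. Endopeptidase mutants often fail to separate and lose out during outgrowth. Leave the sucrose plates another two or three days and pick the smallest colonies. Next time, cut the nonselective outgrowth to about four to six hours, and plate on 10% sucrose in both your usual medium and BHI with 0.5 M sorbitol.

2. Recombination may favor one arm, which restores wild type when both crossovers happen there. Map several integrants by junction PCR and resolve one from each side. If they all entered through the same arm, sequence the construct and rebuild with matched arms of 800 to 1,000 bp if needed.

3. The PCR may be misleading you. Use primers outside both arms, since an internal primer can't give a deletion product. Also check that primers within the arms give both wild-type and deletion bands from the integrant, which confirms that it carries the allele.

4. The gene may be essential, or the deletion may disrupt an essential neighbor. Check that it is in frame and spares any overlapping start codon or ribosome binding site.

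I'd check the integrants and small colonies first, since that takes only a day of PCR. Pooling colonies in groups of five to ten saves work, as the shorter deletion product usually amplifies well.

If that finds nothing, repeat the resolution with the gene supplied on a compatible plasmid with a different marker, alongside an empty vector. Getting deletions only with the extra copy is good evidence that the gene is essential or nearly so under those conditions. In that case, use CRISPRi or an inducible copy to study depletion.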